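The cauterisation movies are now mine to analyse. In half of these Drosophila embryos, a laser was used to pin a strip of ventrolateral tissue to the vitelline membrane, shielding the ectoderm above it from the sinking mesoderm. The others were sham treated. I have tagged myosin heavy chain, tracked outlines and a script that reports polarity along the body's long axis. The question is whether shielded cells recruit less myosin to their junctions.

Above all, I must get a direction-free amplitude from each cell before I average anything. That means fitting I(θ) = m + a·cos2θ + b·sin2θ to its junctions, with θ running from the long axis, and keeping A = √(a² + b²).

The script effectively keeps only −a. Shielded junctions miss being hauled into dorsoventral alignment, and sitting 30° askew would halve their score with the myosin untouched. Pooling a and b would mislead me too, since scattered directions cancel.

Once the movies share a clock starting at extension, I'll contrast embryo averages of A, dA/dt and overall junctional density. Skew, |½·atan2(−b, −a)|, is a separate result. A deficit seen only in the script's output would point to orientation.

Dim movies exaggerate A, so each group needs a baseline from intensities reshuffled within cells. And since other labs have come down on both sides, I shouldn't presume the outcome. I'll look at whether stretching junctions in shams gain density faster than shielded ones, and put intervals on every difference.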